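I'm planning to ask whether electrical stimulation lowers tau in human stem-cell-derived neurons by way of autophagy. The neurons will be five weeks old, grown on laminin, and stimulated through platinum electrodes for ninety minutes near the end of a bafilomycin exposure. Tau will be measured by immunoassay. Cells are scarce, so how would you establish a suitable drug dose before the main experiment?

Whatever dose you choose has to work in cells that are also being perturbed in another way. A dose established in resting cells describes resting cells. If the perturbation weakens the inhibition, the process under study can carry on, and seem not to need the pathway that you targeted.

For you, that would mean tau falling in drug-treated neurons and autophagy being crossed off too early. There is a specific reason to suspect this: in SH-SY5Y cells, stimulation through carbon electrodes can remove most of the LC3-II that bafilomycin builds up. The evidence is thin and the cause unknown, so your neurons and electrodes may behave differently.

Spend some of those scarce cells on finding the dose with the current on. For vehicle and each candidate dose, prepare a sham well and a stimulated well, and repeat in independent cultures. Leave the drug in throughout, and lyse the moment the ninety minutes are up, since markers might accumulate again during recovery. Measure LC3-II relative to a loading control, and check viability.

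Look for a tolerated dose that raises LC3-II over its matching vehicle about as much with stimulation as without. If you find one, use the standard inhibitor comparison. If stimulation shrinks that gap substantially at every dose, the block is unverified, and continued tau loss won't exclude autophagy.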